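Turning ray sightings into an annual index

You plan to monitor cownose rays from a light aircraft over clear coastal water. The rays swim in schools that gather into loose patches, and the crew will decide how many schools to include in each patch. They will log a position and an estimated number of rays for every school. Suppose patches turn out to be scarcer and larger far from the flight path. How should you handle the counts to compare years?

Most analysts would first fit a detection function to the patch distances, assuming that small, remote patches had been overlooked. Yet fewer patches need not contain fewer rays. Aerial sightings of young southern bluefin tuna show the same change in number and size while total schools and biomass remain nearly even across distance. Where nothing has been lost with distance, applying a detection probability of 0.75 raises the count by a third for no reason.

**Diagnosis.** Divide perpendicular distance into equal bands and place every school by its own coordinates. Graph the summed schools and summed rays, together with patch counts and schools per patch. Bootstrap the transects to put intervals on each graph. Rely on the two sums, which are unaffected by where the crew draws patch boundaries.

**If the sums decline.** Fewer rays are being recorded at range. Restrict the analysis to a narrower strip or fit a detection model.

**If the intervals are wide.** An apparently even graph may conceal a substantial decline. Do not treat it as flat until the intervals exclude a loss that would matter.

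**If only the patch counts decline.** Try a strip transect. It is a usable basis for comparing years, although distance sampling might be just as accurate.

1. Set the half-width w to the range over which your own sums stay even, and treat all patches within it as equally detectable.
2. Adopt a permanent boundary rule, such as accepting a complete patch when at least one school falls inside. Track the share of rays lying outside, since a shift in it would distort comparisons.
3. Divide the accepted rays by 2wL, with L the length surveyed. Call this a relative index, as the proportion of rays seen has not been measured.
4. Recalculate every survey using w/2.

When both widths give a similar trend, use the strip index for the annual ray comparison.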